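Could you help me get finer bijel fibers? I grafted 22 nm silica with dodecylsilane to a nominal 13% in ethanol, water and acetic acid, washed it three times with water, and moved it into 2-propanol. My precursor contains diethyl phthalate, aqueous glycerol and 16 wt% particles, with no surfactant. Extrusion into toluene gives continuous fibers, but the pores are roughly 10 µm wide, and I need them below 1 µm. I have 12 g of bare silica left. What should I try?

Change the pH of the last aqueous dispersion first. Three washes leave it near pH 3, and that affects particle charge even in 2-propanol. Raising it to 7–8 can make domains about ten times finer.

1. Graft half your silica at 13% and half at 17%. For 140 m²/g and 4 silanols/nm², use 0.12 and 0.16 mmol of silane per gram.
2. Wash three times, redisperse in water and reserve unadjusted controls.
3. Bring portions of each batch to measured pH values of 7 and 8 with 0.1 M NaOH. Avoid overshooting, since silica dissolves above pH 10.
4. Centrifuge and redisperse in 2-propanol twice, finishing at 30–40 wt%. Confirm that the particles remain unaggregated and their electrophoretic mobility becomes more negative.
5. Extrude as before, starting with 13% at pH 8 and 17% at pH 7. Measure pores from center to edge by confocal microscopy.

Do not screen by contact angle, which barely registers this change. You might expect charge to hinder adsorption and coarsen the network, but here it accompanies refinement. The mechanism is unproven, so let your controls confirm the benefit.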